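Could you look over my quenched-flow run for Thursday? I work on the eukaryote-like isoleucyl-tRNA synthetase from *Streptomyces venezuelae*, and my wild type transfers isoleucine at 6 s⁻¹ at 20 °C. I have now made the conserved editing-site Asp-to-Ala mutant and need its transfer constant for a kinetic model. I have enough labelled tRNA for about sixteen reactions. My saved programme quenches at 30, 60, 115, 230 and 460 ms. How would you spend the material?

Most people would reuse the saved programme because the editing site is far from the synthetic site, but this mutation can slow transfer anyway. For your type of enzyme, I would start at one third of the wild-type rate, or 2 s⁻¹. Your last sample would then be only about 60% complete, leaving both amplitude and rate poorly defined.

That guess has little evidence behind it, so test it first. Preform the enzyme-bound adenylate, keep tRNA limiting, and collect a blank, a 350 ms point and a 4.6 s endpoint. Analyse these before continuing. Subtract the blank from both samples and divide early product by final product to get f. A value near 0.88 means your programme is fine, while 0.5 means threefold slowing.

Calculate k = −ln(1 − f)/0.35 in s⁻¹, then sample from a quarter of a half-life to four half-lives. For 2 s⁻¹, use about 90, 170, 350, 690 and 1,400 ms. Fit a single exponential and check the plateau. Spend the last eight reactions repeating everything with doubled enzyme, since an unchanged k excludes rate-limiting binding.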